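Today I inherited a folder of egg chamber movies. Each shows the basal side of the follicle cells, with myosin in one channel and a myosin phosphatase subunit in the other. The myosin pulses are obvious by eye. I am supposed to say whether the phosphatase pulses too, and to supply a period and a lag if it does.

My first instinct is to outline each cell and plot its average. But that only tells me how much protein is in the plane. Phosphatase shifts toward the myosin patch with hardly any change in the basal total, so I would be adding a gain to a matching loss. Even a half-cell mask would keep only a quarter of the amplitude if the patch covered a fifth of the cell and drew evenly from the rest.

So I need a small square as well as the outline. I will register on centroids, time-average myosin, and put the square within the brightest medial patch's half-maximum contour, away from junctions. It stays there, and the phosphatase image gets no say in its position.

After bleach correction and normalization to the mean, autocorrelation gives me the period and the cross-correlation peak gives the lag. A pulsing square beside a flat total would point to redistribution.

There is no settled square size, so I will find the smallest with a stable lag and apply that rule everywhere. I also want an inert fluorophore control for contraction and focus changes.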